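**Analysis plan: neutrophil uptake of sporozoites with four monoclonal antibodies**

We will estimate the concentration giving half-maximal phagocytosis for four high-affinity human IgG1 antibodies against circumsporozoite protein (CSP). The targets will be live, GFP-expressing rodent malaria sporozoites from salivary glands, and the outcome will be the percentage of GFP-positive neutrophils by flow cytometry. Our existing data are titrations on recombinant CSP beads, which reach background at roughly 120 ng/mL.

Uptake signals arise when target-bound antibody engages neutrophil Fc receptors, and live sporozoites can need far less antibody for this than beads do. Bead-range doses could therefore all lie on the plateau, leaving no midpoint to estimate.

We will instead test 125, 25, 5, 1, 0.2 and 0.04 ng/mL at fixed volume and parasite count. Because evidence for this range is limited, the first run is a pilot. If all doses give similarly high uptake over no-antibody wells, we will dilute further. If uptake is still rising, we will extend upward while checking viability.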